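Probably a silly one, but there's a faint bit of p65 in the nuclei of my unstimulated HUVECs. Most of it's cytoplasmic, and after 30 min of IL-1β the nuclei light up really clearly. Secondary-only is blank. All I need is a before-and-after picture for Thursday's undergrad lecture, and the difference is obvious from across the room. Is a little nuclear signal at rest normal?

Yes, that's completely normal. Some p65 shuttles through the nucleus even at rest, and serum and growth factors in HUVEC medium can add a little basal activity. On a widefield scope, cytoplasm above and below the nucleus contributes some haze too. Mostly cytoplasmic staining that turns clearly nuclear after IL-1β is just what you want, so there's no need to repeat anything.

For the slide:

- Use the same exposure and display settings for both images.
- Show p65 alone in greyscale, which projects well, since a DAPI overlay can hide the shift.
- Crop to a few representative cells so the back row can see them.

If a student spots the faint signal, it's a nice chance to explain that signalling pathways are rarely completely off.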